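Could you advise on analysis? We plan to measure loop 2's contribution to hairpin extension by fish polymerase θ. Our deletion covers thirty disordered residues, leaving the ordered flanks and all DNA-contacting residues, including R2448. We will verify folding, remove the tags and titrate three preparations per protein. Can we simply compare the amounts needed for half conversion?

With any deletion, I ask what else leaves with the target. Removing GFP's lysines to block degradation, for example, also makes it accumulate poorly, possibly because it misfolds. With your enzyme, the customary 44-residue cut takes away the primer-binding R2448, and the resulting defect gets pinned on the loop.

For that to happen, a hinge contact has to go. Yours all stay, and a folded, interior deletion is the proper test of a loop's body. So yes, divide the mutant amount giving half conversion by the wild-type amount, with an interval across preparations. A ratio near one means those residues are dispensable on this hairpin.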